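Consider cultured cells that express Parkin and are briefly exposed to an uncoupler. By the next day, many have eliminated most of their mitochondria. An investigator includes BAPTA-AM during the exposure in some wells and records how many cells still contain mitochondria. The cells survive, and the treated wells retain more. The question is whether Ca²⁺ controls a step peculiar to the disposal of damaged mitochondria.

Interpret clearance only at a chelator dose that leaves general autophagic flux close to vehicle. The reason follows from how mitochondria disappear.

A mitochondrion must first be prepared for removal and then processed by machinery shared with other cargo. As a rough model, write the clearance rate as k = S × G, where S represents the mitochondria-specific steps and G represents general autophagy. Then:

k(drug)/k(vehicle) = [S(drug)/S(vehicle)] × [G(drug)/G(vehicle)].

Halving either factor halves clearance, so counting mitochondria identifies a change in S only when the G ratio is near one. The customary 10 µM BAPTA-AM can lower G, and neither survival nor successful Ca²⁺ buffering reveals this.

We therefore need a separate estimate of G. LC3-II is made as autophagosomes form and destroyed in lysosomes, so its level alone mixes production with removal. Bafilomycin A1 stops removal, and the extra LC3-II approximates what would have been degraded:

Flux = LC3-II with bafilomycin − LC3-II without it.

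This gives the procedure:

1. Prepare vehicle and 2.5, 5 and 10 µM BAPTA-AM, each with and without CCCP, loaded exactly as for clearance.
2. Treat paired wells with or without 200 nM bafilomycin A1 for about 2 h.
3. Blot LC3, normalize for loading, and subtract.
4. Reject doses whose flux falls below that of the matching vehicle, however strong their phenotype.
5. At an accepted dose, give 10 µM CCCP plus chelator for 3 h, allow 21 h in fresh medium, and count cells retaining more than five mitochondria.

If only rejected doses inhibit clearance, chelation cannot separate S from G. In Parkin-expressing RPE1 cells, expect 5 µM to inhibit clearance partly without detectably impairing flux. Evidence for that window is thin, and a nonsignificant change does not prove equality, so examine the flux estimate and its uncertainty in your own cells.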